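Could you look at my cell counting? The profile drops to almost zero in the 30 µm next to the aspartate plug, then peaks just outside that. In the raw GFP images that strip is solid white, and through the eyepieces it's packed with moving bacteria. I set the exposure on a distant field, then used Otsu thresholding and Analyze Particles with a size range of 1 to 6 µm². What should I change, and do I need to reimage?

The dip is almost certainly an artefact. Saturated, crowded cells merge into blobs that your 6 µm² limit discards, so the true peak is probably beside the plug.

You do need to reimage, because clipped pixels can't be recovered. Set the exposure on the brightest strip at peak accumulation, aiming for about 70% of the detector's range, and keep it fixed.

Then measure mean intensity in 5 to 10 µm bands instead of counting particles. Subtract a cell-free background, correct for uneven illumination and normalise to a distant region. Include a buffer plug to check for edge effects, and calibrate against known cell densities if you need absolute numbers.

Your existing images remain usable wherever cells are well separated. Mark the crowded strip as unquantifiable.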